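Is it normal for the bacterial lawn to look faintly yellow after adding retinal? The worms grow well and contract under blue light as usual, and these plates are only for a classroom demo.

Yes, that's normal. All-trans retinal is yellow, so it can give the lawn a faint tint. Your worms are growing well and contracting under blue light, which shows that the retinal is doing its job, and you can use the plates as they are.

Keep them wrapped in foil or in a dark box until the class, because retinal degrades in light. Spare seeded plates are best kept in the fridge and used within about a week. Moving L4s onto them the day before will give you young adults that are easy to see and have had plenty of time to take up the retinal.

For the demo itself, keep the viewing light low and use blue flashes of a second or two, with half a minute or so between them, so that students can see both the contraction and the recovery. Have a second plate in the dark to swap in if the responses weaken after many turns. If you have the same strain growing without retinal, it makes a nice comparison: those worms may crawl away from the light, but they won't show the sudden contraction.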